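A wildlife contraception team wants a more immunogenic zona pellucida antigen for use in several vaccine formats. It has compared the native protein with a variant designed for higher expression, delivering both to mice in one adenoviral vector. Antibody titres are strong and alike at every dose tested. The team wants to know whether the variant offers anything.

Suppose the response depends on N × f(a), where N counts transduced cells, a is antigen per cell, and f levels off. Dilution mainly lowers N. If both designs put a on the plateau, they tie at every dose. Separating them therefore requires weaker delivery.

This model is unproven, so test it before discarding the variant. Prime and boost about ten mice per antigen intramuscularly with lipid nanoparticle mRNA, starting at 1.5 µg and piloting for measurable responses below adenoviral levels. Drop the variant only if the confidence interval for its ratio to native antigen also excludes a worthwhile gain.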